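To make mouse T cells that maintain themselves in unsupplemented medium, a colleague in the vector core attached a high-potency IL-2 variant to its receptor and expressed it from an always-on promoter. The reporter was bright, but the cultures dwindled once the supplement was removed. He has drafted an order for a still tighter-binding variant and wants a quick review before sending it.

Add weaker variants to that order. Once attached to its receptor, a potent cytokine can leave cells near the starved baseline while an attenuated one sustains them, so more affinity may be the wrong direction. Test every variant with several linkers, since the best pairing differs by ligand. Remove cytokine, include fed and starved controls, and rank by the day-five reporter-positive fraction divided by the day-one fraction. Confirm with Bcl-2 and dye dilution. Evidence for the reversal is limited, so retain the original construct and let this comparison decide.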